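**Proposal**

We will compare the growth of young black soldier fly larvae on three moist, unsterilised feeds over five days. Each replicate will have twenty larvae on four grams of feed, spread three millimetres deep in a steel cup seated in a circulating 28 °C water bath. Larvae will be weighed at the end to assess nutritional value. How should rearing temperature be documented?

**Review**

A single endpoint always makes me ask what could come and go beforehand. During simulated digestion, for instance, a drug's aqueous concentration can plunge and partly recover before the last sample.

In bulk larval rearing, feeds self-heat on different schedules, so similar harvest temperatures can conceal overheating that is then mistaken for poor nutrition. That requires enough material to retain heat. Your few millimetres of feed, on water-bathed steel, will shed it about as fast as it forms.

There is therefore no hot core to miss. Report the bath temperature and cup dimensions, and compare final weights as planned.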